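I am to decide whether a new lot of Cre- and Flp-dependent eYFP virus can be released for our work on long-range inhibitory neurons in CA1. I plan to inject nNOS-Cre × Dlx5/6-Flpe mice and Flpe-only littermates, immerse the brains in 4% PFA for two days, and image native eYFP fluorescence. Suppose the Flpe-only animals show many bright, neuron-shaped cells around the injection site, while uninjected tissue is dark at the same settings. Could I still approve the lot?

I couldn't, because that result would be leak. The two days in 4% PFA do make me pause, since they can create a false impression of poor targeting in these very neurons. But that happens when the evidence is an nNOS immunostain. Only about a third of labeled somata stain after such a fix, compared with about three quarters after less than a day in 1% PFA. If low antibody overlap were my complaint, I would use the lighter fix and look at dendrites first.

My readout here involves no antibody. It is the reporter itself, appearing in animals without Cre, where there should be none. Fixation cannot switch on eYFP expression. Whatever is wrong with the lot, the ordinary interpretation holds, and I can work through it in the ordinary way.

1. I'll confirm the controls' genotypes from saved tissue and check the injection records, since the conclusion requires that they really lack Cre and received this lot.
2. I'll keep the planned 4% fixation and image all groups with identical settings. Uninjected tissue will set the background, and I'll exclude debris along the needle track.
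3. I'll count fluorescent neurons in matched sections from each mouse, so that I can report the leak relative to labeling in double-positive animals.
4. I'll check Cre-only and wild-type littermates as well, to learn whether the Flp requirement also fails.
5. I'll set the lot aside and send the images to the vector core. A lower dose is a reasonable first thing to try, and a fresh preparation is the next.
6. I'll repeat the recombinase-negative injections with whichever replacement we choose, at the dose intended for experiments.

Restaining lightly fixed brains for nNOS would not change this verdict. If the Cre-negative mice glow, I will withhold approval until a dose or preparation leaves the controls free of reporter.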